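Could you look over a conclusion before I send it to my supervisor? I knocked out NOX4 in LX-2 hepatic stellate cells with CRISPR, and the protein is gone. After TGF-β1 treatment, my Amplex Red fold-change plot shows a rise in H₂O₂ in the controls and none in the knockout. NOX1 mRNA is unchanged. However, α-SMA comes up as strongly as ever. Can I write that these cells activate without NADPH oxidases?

Not yet, because fold changes hide a raised baseline. NOX4 knockouts can make extra basal H₂O₂ through NOX1, whose expression stays flat while its partner p22phox rises. First compare absolute rates, H₂O₂ / (mg protein × hours), in both genotypes with and without TGF-β1. High, flat knockout output suggests another source. Next, blot for p22phox and the other partner subunits. Then silence NOX1 transiently in the knockout. If both H₂O₂ and α-SMA induction fall, the response still needs an oxidase. Results differ between labs, so check this in your own cells.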